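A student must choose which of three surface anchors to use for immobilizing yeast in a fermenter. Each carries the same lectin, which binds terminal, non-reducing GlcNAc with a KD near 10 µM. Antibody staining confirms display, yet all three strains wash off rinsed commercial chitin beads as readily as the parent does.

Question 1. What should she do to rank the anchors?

Answer. She should partially digest the beads with chitinase, keeping them intact, wash away the released sugars, and repeat the assay.

Question 2. Why can't her existing data decide?

Answer. Each chitin chain has one non-reducing end, often buried. Even a good anchor probably reaches too few for weak bonds to hold a cell collectively. Internal cuts add ends.

Question 3. How can she check this inferred explanation?

Answer. She should test every strain on digested and untreated beads, ranking anchors only once adhesion clearly exceeds the parent's.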